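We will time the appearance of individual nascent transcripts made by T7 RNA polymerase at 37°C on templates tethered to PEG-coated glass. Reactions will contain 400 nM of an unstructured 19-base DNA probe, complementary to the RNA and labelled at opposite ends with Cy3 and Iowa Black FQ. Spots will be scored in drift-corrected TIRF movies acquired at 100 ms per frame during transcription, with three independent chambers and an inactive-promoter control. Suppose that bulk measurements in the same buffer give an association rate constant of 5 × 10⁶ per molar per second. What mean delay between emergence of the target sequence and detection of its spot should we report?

A free, single-stranded probe is a flexible coil that keeps Cy3 close enough to the quencher for substantial energy transfer. Hybridization stiffens it into a duplex roughly 5 to 6 nm long, separating the labels and brightening the dye.

Could quenching without a hairpin leave too much background at 400 nM? A diffraction-limited area within a 100 nm evanescent field encloses roughly 0.01 femtolitres, which holds only two or three free probes on average. Even fivefold quenching reduces these to about half of one bright molecule, and diffusion averages their light into a smooth background over each frame. A stationary hybrid should stand out clearly.

Because probe is in large excess, binding to an accessible target is pseudo-first-order, with a rate of (5 × 10⁶ per molar per second) × (4 × 10⁻⁷ molar), or 2 per second. We will therefore report a mean delay of about 0.5 seconds. Individual delays will be exponentially distributed, with a median of 0.35 seconds, and frame sampling will add only roughly 0.05 seconds.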